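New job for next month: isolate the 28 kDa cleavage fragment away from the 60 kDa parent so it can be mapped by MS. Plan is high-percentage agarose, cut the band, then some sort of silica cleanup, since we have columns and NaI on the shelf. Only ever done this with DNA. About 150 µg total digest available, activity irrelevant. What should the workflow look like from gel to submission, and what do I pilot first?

I'd use SDS-PAGE and submit the band for in-gel digestion. Polyacrylamide resolves these sizes better than agarose. If you need the fragment in solution, your agarose and silica plan works, but add fresh 1% DTT before melting. Otherwise much of the protein stays on the column, possibly crosslinked by oxidation, and DTT at elution won't rescue it.

For that route, dissolve the slice in a final 5 M NaI and 1 M NaCl, just below pH 5, with at most 0.6% agarose. Bind, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. Pilot 10 µg with and without DTT, and remove SDS before MS.

For in-gel digestion:

- Heat 5 to 10 µg of digest per lane in reducing sample buffer at 70 °C for 10 minutes. Run it on a 12% gel, with uncleaved parent alongside.
- Stain with colloidal Coomassie and wash in water.
- Cut out the 28 kDa and parent bands plus a blank piece, using gloves and clean blades to limit keratin.
- Submit them cold with the sequence and cleavage details. The facility will usually reduce, alkylate and digest them.

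Pilot with 2, 5 and 10 µg lanes, looking for a clear band separated from any complementary fragment near 32 kDa. One visible band is normally enough, so you can freeze most of your material.

To locate the cleavage site, request a semi-specific search and a second digest with Glu-C or chymotrypsin. This matters especially if your cleavage follows lysine or arginine, because the new end would look like an ordinary trypsin cut.

Ask the facility now about intact mass too. LC-MS of a few micrograms of reduced, detergent-free digest may define the boundaries without any purification. If the fragment's N-terminus remains ambiguous, blot onto PVDF for Edman sequencing.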